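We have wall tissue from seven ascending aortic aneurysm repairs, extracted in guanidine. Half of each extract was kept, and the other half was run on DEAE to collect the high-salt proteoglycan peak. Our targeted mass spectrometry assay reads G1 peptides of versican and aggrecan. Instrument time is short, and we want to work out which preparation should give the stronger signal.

These peptides come from both chain-bearing molecules and cleaved G1 fragments lacking glycosaminoglycans. High-salt collection selects the former.

Let an extract contain N copies of G1 in protein mass M. Equal-load signal follows N/M. Recovering fractions f of G1 and p of protein gives fN/(pM), a change of f/p.

Proteoglycans overall gain only about threefold. If chain-bearing G1 gains similarly, signal falls once roughly two-thirds of G1 lacks chains. Expect a fall in aneurysms, and use the unfractionated extract. Report C-terminal G3 separately, since it tends to rise. Evidence is limited, so confirm with paired injections.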